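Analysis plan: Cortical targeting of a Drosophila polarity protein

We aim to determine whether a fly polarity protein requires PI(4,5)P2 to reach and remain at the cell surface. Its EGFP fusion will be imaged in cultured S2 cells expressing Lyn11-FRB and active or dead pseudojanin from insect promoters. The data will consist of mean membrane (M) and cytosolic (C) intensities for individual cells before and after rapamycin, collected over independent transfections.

The first analysis will ask whether the anchor alone reduces cortical localization. Such a reduction would affect both enzyme arms and vanish on normalization. Support for this concern comes from one protein in mammalian cells, so its relevance to flies must be measured.

We will compare unnormalized L = 100 × M/(M + C) among untreated cells expressing the fusion alone, fusion with anchor, and the entire system. Expression, total DNA and timing will be matched, with free EGFP defining the floor.

If L is unchanged and comfortably above that floor, normalized time courses will be read as measuring short-term retention. If it is reduced, we will titrate down the anchor, requiring both restored localization and continued rapamycin-induced reporter release.

Any weak or absent response will trigger an anchor-free experiment comparing constitutive 5-phosphatase IV, inactive enzyme and fusion alone. We will start at about 14 hours of expression, verifying PI(4,5)P2 reporter loss and phosphatidylserine reporter retention in separate wells. A decrease unique to active enzyme will be reported as supporting lipid dependence, with indirect effects unresolved.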